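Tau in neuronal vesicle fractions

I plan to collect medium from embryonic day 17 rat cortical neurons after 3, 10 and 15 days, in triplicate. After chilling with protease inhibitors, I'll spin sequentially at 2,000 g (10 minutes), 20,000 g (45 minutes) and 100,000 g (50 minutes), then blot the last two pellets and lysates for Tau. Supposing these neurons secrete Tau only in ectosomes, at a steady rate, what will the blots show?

The pattern depends first on whether the 20,000 g spin clears ectosomes. As a rough estimate, a 100 nm vesicle that is 0.1 g/ml denser than cold medium travels 2 cm in those 45 minutes, while a 200 nm vesicle travels 7 to 8 cm. Over a 5 cm path, vesicles above about 160 nm should pellet almost completely. The final spin supplies five to six times the product of force and time, so it will collect smaller ectosomes left behind. However, a 300 nm vesicle has 27 times the volume of a 100 nm one. Small vesicles would have to be overwhelmingly numerous to carry most of the Tau, so a faint carryover band is much likelier than a reversed pattern.

The second question is whether steady secretion produces steady accumulation. Without feeding or losses, the amounts would follow collection time, giving roughly 1:3.3:5. Uptake and breakdown compete with release, however. A vesicle half-life of one day would put day 3 at nearly 90% of the plateau, whereas a half-life of weeks would preserve most of the rise. Medium changes would also flatten the series. These effects alter the time course, but not which pellet holds the Tau.

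The blots should therefore show strong Tau in the lysates, a much weaker but distinct signal in the 20,000 g pellets, and little or none in the 100,000 g pellets. If the medium is left unchanged, the ectosome band should be weakest at day 3, possibly near the detection limit, and stronger at days 10 and 15, by up to roughly threefold and fivefold when equal fractions of each culture are loaded. If each collection follows an equal interval in fresh medium, the bands should be similar. A faint band in the last pellet would not by itself demonstrate exosomal secretion.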